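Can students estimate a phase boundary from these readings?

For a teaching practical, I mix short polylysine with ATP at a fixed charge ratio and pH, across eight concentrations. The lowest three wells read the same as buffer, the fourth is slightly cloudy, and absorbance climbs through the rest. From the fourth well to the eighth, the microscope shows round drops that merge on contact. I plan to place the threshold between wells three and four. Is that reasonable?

Yes. Low turbidity can mislead when a sticky protein domain, typically dissolved from powder at high concentration, stalls as tiny droplets that scatter weakly and do not fuse. Such a sample can look almost clear far above saturation. Your drops merge all the way up to the highest concentration, so that problem is absent, and the steady rise in absorbance can be read normally. Subtract the buffer blank and report the threshold as lying between the third and fourth concentrations. Add intermediate wells if you want a tighter estimate.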